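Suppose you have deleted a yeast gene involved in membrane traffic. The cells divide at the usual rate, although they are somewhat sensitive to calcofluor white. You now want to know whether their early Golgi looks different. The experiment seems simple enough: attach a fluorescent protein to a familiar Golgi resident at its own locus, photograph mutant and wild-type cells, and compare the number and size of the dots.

Your most important decision is which resident to tag. The familiar ones, Anp1 and Mnn9, are mannosyltransferase subunits that help make the wall. A bulky tag probably costs them a little activity, which a cell with impaired glycosylation may be unable to spare. Thus a mutant like ecm9Δ can grow normally and still fail to give you the tagged strain.

These enzymes also need retrograde transport to stay in place, and the ecm9Δ Golgi runs short of both. Dots can fade while the cisternae remain. Shrinking the tag does nothing about that.

So begin, before buying primers, by writing down your mutant's defects. Calcofluor or zymolyase sensitivity, a thin mannoprotein layer and underglycosylation all argue against tagging mannosylation machinery.

Next, cross off everything in the affected pathway, backups included. Vrg4 delivers GDP-mannose to those same enzymes, so it offers no independent check.

From what remains, favor a protein already tagged in your mutant. For ecm9Δ, that means Yol107w with C-terminal 3×EGFP. Sec7 accepts 3×mCherry, but it shows you the late Golgi.

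Then transform both strains side by side, with SEC7 as a control locus. If only your candidate fails, and only in the mutant, suspect a genetic interaction and change markers. Distrust the occasional survivor, which may carry a suppressor or a shortened tag. To establish lethality, tag a heterozygous diploid and dissect tetrads.

Finally, validate what you see. Colocalize the marker with Anp1 in wild type. In both strains, compare it with Sec7 and measure total and punctate fluorescence before counting. Put the deleted gene back and confirm that any difference disappears.

The evidence here is narrow: one deletion in one background, with lethality inferred from failed construction. A red Yol107w fusion still needs checking for brightness, tolerability and cis specificity. Where glycosylation and recycling are intact, Anp1 and Mnn9 remain sensible choices.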